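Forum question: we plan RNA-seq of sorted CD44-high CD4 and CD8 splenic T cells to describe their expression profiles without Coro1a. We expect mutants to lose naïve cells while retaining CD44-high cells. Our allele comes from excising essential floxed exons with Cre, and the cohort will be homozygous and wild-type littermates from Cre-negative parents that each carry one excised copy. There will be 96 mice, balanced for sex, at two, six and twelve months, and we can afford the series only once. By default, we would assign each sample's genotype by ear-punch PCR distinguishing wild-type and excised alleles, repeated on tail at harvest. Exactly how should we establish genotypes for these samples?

Ear-punch genotyping works when the ear has the same genotype as the cells being studied. The main reason to doubt that in a T cell experiment is conditional deletion: a few cells escape Cre, and if the gene supports survival, they can expand and dominate the CD44-high pool. Loss of naïve cells with retention of CD44-high cells would be suspicious in such a mouse.

Here, however, excision occurred in an earlier generation. Both parents lack Cre and transmit an already excised allele, so a homozygous pup has two excised copies from fertilization onward. There is no floxed copy to escape deletion, and any mosaicism in the original Cre-bearing animal ended with germline transmission.

Selection could still favour Coro1a-positive T cells if another source existed. Somatic reversion can rescue point mutations, but it cannot realistically rebuild essential exons missing from both chromosomes. Cells from the heterozygous mother can enter her offspring, but they are normally very rare, and substantial engraftment is implausible in mice that produce and retain their own T cells. The surviving CD44-high cells may well reflect proliferation under lymphopenia, but that is part of the mutant phenotype and does not alter their genotype.

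The remaining risks are a miscalled PCR or an identity error among 96 mice kept for up to a year. An assay that detects both alleles distinguishes heterozygotes from either homozygote, and repeating it on fresh tissue at harvest checks both the call and the animal's identity. The RNA-seq data will also contain coverage of the deleted exons, since Coro1a is abundantly expressed in T cells, so even a later tube swap would be traceable without repeating the series.

The risk of misassigning genotypes is therefore very small. Ear-punch PCR for the wild-type and excised alleles, repeated on tail at harvest, should be used as planned.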